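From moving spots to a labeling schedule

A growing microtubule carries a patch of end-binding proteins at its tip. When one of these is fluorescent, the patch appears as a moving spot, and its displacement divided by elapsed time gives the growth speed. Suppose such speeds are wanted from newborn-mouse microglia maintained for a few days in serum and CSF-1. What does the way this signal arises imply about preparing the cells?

Infect with single-stranded AAV-DJ and allow two days for expression. The reasoning starts with how little reporter is required.

A spot is detectable when tip-bound fluorescence stands out from its surroundings. Tip binding sites are limited, so surplus reporter brightens the cytoplasm and microtubule shafts. Low expression therefore suffices. Each speed also comes from a track within one cell, so only part of the culture needs labeling.

The necessary wait is thus the time until some cells make a little reporter. In neonatal mouse microglia with serum and CSF-1, AAV-DJ reaches that point by two days. Assuming that only mRNA or a specialized capsid given 5-7 days will serve overlooks this option.

Laboratories differ in their results, so the first run should compare untreated, virus-only and LPS wells. Expect virus-only cells to show trackable spots, normal survival and baseline Nos2, Ptgs2 and Il1b, and revisit dose or lot first if they do not.

For N cells, add CBh-driven plus-tip eGFP vector in a volume of (5 × 10^4 × N)/titer. At 48 hours, acquire 300 frames one second apart.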